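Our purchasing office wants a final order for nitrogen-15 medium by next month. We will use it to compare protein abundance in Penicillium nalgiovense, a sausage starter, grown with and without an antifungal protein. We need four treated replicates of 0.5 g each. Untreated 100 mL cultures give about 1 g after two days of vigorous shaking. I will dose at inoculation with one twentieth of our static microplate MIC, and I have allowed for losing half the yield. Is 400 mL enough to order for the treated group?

You cannot size the order yet, because it depends on a treated yield you have not measured. When spores are dosed in vigorously shaken flasks, as little as a sixtieth of the static MIC can prevent growth. At your dose, any amount of labeled medium might be wasted.

Use the coming month for a pilot in the unlabeled version of that medium, keeping the flasks, volume, agitation, inoculum and duration identical. Include a control and halve the dose stepwise from MIC/16 to roughly MIC/1,000, extending the range until you find partial growth. Evidence for so large a shift comes from one protein and fungus, and yours may differ. Choose a dose whose harvest weight is repeatable, since a doubling can erase a small yield.

Then divide 0.5 g by that yield, round up, and multiply by four replicates and 100 mL. If a flask gave 0.2 g, you would need 1.2 L. If it gave 0.05 g, you would need 4 L. Add medium for controls, and verify the treated-to-control mass ratio before paying for mass spectrometry.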